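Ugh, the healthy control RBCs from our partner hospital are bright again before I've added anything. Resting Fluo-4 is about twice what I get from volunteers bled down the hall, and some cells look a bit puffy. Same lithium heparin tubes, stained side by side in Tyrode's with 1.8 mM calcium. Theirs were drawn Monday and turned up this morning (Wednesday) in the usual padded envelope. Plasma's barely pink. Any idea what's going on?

My bet is that they ran out of fuel in the mail, and I'd switch to chilled CPDA (citrate-phosphate-dextrose-adenine) tubes. Heparin tubes contain no added glucose, and blood at ambient temperature uses up its own within about a day. As ATP falls, the calcium pump slows and calcium builds up. Sodium and water gain, along with acidification, would explain the puffiness. All this precedes much lysis, so barely pink plasma doesn't mean the cells are healthy.

Next most likely is temperature, since a padded envelope offers little protection against a hot van or a freezing depot. A distant third is something in their draw or handling.

Today, check glucose in the leftover plasma with a meter. Then wash some cells and give them one to two hours at 37 °C in Tyrode's with 10 mM glucose before loading, treating local cells the same way. Very low glucose and a signal that falls after feeding would support starvation. Failure to recover won't exclude it, as badly depleted cells may need adenine and inosine too. Either way, I wouldn't use this batch as a resting baseline.

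The deciding test is to bleed someone down the hall into heparin and CPDA, measure the blood fresh, and hold sealed tubes on the bench and in the fridge for 24 and 48 hours. If the 48-hour heparin bench tube turns bright and puffy, the warm delay is enough to explain it. If it doesn't, put a temperature logger in the next shipment and ask how they draw and store the tubes.

For next time, ask for full CPDA tubes, ideally sent same-day or overnight, in an insulated box at 2 to 8 °C, with tubes kept off frozen packs. Chilling alone should hold resting calcium for two days, even in heparin, and CPDA feeds the cells if the box warms. This may not hold in every lab, so check that your fridge tubes stay near their fresh values. Citrate barely shifts the baseline once cells have settled in your Tyrode's, but use the same tubes locally. Cold slows the pumps and restoring calcium can cause a brief overshoot, so give every sample the same warm recovery in glucose and calcium. If they still drift, stain and measure at their hospital.

If patient samples travel this way too, compare them only with equally delayed controls, and recheck earlier results against transit time.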